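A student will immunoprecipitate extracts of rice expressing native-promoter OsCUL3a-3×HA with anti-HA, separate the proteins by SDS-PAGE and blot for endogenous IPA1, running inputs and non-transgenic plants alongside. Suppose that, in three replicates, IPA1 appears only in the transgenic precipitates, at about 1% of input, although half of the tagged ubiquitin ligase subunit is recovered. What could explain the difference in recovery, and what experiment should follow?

The two recoveries measure different things. Half of the bait was captured, so correcting for capture suggests that roughly 2% of extracted IPA1 remained associated with OsCUL3a. That is reasonable for a cullin, which is shared among many BTB adaptors and holds substrates briefly. Complexes also dissociate during washing, and ubiquitinated IPA1 would be degraded or migrate above the scored band.

If the interaction later proved false, which step could have escaped the controls? Sticking to antibody or beads could not, because the non-transgenic extract meets both and yields no IPA1. Binding to the HA tag itself would escape, but this short peptide would need to retain IPA1 through washing at native-promoter abundance, which is unlikely. The more credible blind spot is lysis, which mixes proteins from different cells and compartments. A 1% signal could arise that way, although native expression and the availability of both proteins to the nucleus make it a less likely explanation than real association.

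The best reading is a specific association involving a small or short-lived pool of IPA1, possibly bridged by an adaptor. It does not yet establish direct binding or ubiquitination. The next experiment should compare IPA1 ubiquitination and turnover in wild-type and oscul3a plants, using denaturing IPA1 immunoprecipitation and a ubiquitin blot after MG132 treatment, alongside a cycloheximide chase. If IPA1 is a substrate, the mutant should show less ubiquitination and slower decay, and MG132 may also increase its co-precipitation in the tagged line.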